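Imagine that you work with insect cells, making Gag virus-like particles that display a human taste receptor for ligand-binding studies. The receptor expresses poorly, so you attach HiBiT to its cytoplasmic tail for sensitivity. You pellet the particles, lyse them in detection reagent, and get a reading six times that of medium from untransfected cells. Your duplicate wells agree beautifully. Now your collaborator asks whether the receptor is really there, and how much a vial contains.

You will be tempted to subtract the medium and go straight to the standard curve. But your sample differs from that blank in two ways: it has a tag, and it is full of particles. Which difference made the light?

With MMLV particles carrying VSV-G, the particles alone can give a clear signal in the lytic assay while buffer and conditioned medium stay dark. The reason has not been established, and I cannot tell you how large the effect is for your insect-cell material. You find out by making particles that lack the tag.

That is your first and most important step. Express the same receptor without HiBiT, side by side with the tagged version, and pellet both in the same way. Do this about three separate times, because you need to know how preparations vary. Duplicate wells mostly tell you about your pipetting.

Second, measure the particles by something other than the tag, such as an ELISA for your capsid protein.

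Third, load one plate with buffer, standards and both kinds of particle, straight and at tenfold and hundredfold dilutions. This locates the linear range. It does not prove specificity, since background can dilute just as neatly.

Fourth, subtract buffer from everything. Multiply the untagged reading by tagged particle input over untagged particle input, and take the result away from the tagged reading. What remains is your specific signal.

Fifth, ask whether that remainder is greater than three standard deviations of the untagged preparations, scaled to the same input. If so, convert it to an amount. If not, tell your collaborator that the receptor was undetected above particle background.

Finally, back up a faint positive with a receptor immunoblot. To claim that it is incorporated, fractionate the material, with untagged particles run alongside.

Should your sample prove about a hundred times brighter than untagged particles, the correction will barely matter. With a receptor this scarce, though, it might remove the whole signal.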